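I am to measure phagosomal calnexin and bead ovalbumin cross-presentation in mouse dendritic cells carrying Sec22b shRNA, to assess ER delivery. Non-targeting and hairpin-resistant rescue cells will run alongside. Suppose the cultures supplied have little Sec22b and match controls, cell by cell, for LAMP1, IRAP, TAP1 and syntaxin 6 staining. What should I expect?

Off-target silencing is everyone's first objection, but the rescue cells will test that. I am more interested in whether one removal breaks two functions and exaggerates the one I study. Alanine at a phosphorylation site in phospholipase D1 reportedly does so, inexplicably destroying resting activity as well.

Sec22b shRNA can similarly deplete IRAP/syntaxin 6 storage endosomes behind normal ER and lysosome stains, and IRAP loss alone quickens phagosome maturation and harms cross-presentation. That explanation requires the endosomes to be lost, however. Both markers are normal in these very cells despite low Sec22b, which makes it unlikely.

I expect less calnexin on phagosomes and, if ER delivery matters, less presentation, with both restored by rescue. I will run the three groups at equal bead loads and read that pattern in the usual way, as support for ER delivery.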